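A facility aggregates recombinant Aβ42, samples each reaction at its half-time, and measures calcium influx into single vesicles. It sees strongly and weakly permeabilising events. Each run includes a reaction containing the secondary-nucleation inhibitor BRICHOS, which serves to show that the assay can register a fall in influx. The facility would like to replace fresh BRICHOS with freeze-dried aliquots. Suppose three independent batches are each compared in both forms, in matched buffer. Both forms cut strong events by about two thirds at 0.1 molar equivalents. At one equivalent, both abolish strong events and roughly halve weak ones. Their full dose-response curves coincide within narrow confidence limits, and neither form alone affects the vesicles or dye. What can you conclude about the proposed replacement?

Start with the job this reagent does. BRICHOS is in each run to show that the assay can register a fall in calcium influx, so we need to know whether the freeze-dried form produces that fall as dependably as the fresh one.

At one equivalent, both forms abolish strong events. Taken alone, that could mislead us, because a partly damaged preparation might still contain enough active protein to reach the maximum effect. But look at 0.1 equivalents, where both cut strong events by about two thirds. There is room there for lost potency to show, and it doesn't. The full curves also coincide within narrow limits, so we aren't mistaking noisy data for agreement.

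Could freeze-drying introduce something that merely imitates inhibition? Leftover salts might alter aggregation, but the buffers were matched. Damaged protein might disturb the membranes or the fluorescence, but neither form alone affects vesicles or dye. A lucky preparation is also an unlikely explanation, since three independent batches were each compared in both forms.

Now consider the weak events, which are only halved. Blocking secondary nucleation need not remove every species that permeabilises a membrane, so some remaining activity is unsurprising. We cannot identify those species from these results, but we don't need to, because both forms leave the same remainder. Likewise, BRICHOS can shift the half-time, which matters when interpreting mechanism, but the same sampling rule applies to both forms and is the one used in routine runs.

That leaves deterioration during long storage, which this comparison doesn't address. It is only a possibility, and a failing aliquot would reveal itself as weaker suppression in the control already included in every run.

I would conclude that freeze-dried BRICHOS is a suitable replacement for this control, and the facility should switch, keeping the tested buffer and its usual dose. The one precaution is to watch that routine suppression stays within the range just measured as the aliquots age. I am confident in this, because the comparison directly tests the job required.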